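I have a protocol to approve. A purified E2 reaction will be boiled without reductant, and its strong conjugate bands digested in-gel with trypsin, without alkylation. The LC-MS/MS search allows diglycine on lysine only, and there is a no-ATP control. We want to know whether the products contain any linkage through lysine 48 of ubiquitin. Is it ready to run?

Most people would ask about iodoacetamide adducts mimicking diglycine, but we are not alkylating.

What catches my eye is that a whole class of signal is treated as gone after processing. Plentiful material often leaves detectable traces despite harsh handling. Indeed, an abundant charged E2 can retain diglycine on its cysteine through boiling and digestion, and this search would overlook it.

For that to mislead me, though, the overlooked peptide would have to bear on the question. Ours turns on one peptide from ubiquitin itself, carrying diglycine on lysine 48 through a stable isopeptide bond. Its mass and fragments will be the same whether or not the E2's thioester survives.

I will approve the protocol as written, with its lysine-only search.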